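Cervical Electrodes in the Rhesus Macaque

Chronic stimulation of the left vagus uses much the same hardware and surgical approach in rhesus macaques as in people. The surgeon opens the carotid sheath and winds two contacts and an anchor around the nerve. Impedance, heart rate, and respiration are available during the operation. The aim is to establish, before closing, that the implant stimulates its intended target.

Identify the sympathetic trunk and separate it from the vagus before applying the electrode. In this species the two commonly travel together and sometimes fuse, so the human practice of keeping the epineurium intact can capture both despite normal impedance.

Inspect roughly 3 cm under magnification, treating an unseen trunk as possibly fused. Dissect away a neighboring trunk, or carefully open a shared covering and divide the plane between the nerves without damaging fascicles. All coils must exclude the trunk.

Confirm function during spontaneous respiration under propofol. Beginning at 0.2 mA, deliver progressively stronger biphasic trains at 30 Hz and 100 µs per phase. Each should last 30 seconds, flanked by at least 30 seconds of rest, because breathing slows only about halfway through. The endpoint is a repeatable respiratory rate reduction greater than 20%, generally at 0.8–1.2 mA. Marked bradycardia should not be pursued. Tachycardia should prompt a search for sympathetic tissue, followed by repositioning and another test.

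This guidance rests on limited experience and needs separate validation for other species, anesthetics, or the right vagus. It cannot rule out sympathetic fibers running within the vagus.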